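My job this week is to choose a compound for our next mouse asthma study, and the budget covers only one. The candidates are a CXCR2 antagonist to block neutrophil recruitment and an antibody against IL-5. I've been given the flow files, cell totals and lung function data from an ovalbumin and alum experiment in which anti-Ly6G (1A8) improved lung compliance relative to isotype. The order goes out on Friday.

The natural first move is to check that neutrophils disappeared and order the CXCR2 antagonist. But allergic lung eosinophils can express Ly6G and vanish with 1A8, so I could spend the budget on the wrong cell. I'll first compare absolute eosinophil numbers between groups, gating Siglec-F-positive, CD11b-positive, CD11c-low granulocytes regardless of Ly6G. Preserved eosinophils would favor targeting neutrophils. If they fell, the order should wait for an isotype-controlled anti-CCR3 comparison that removes at least as many eosinophils and spares neutrophils. Unchanged compliance would then point to neutrophils, whereas improvement would keep anti-IL-5 in contention.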